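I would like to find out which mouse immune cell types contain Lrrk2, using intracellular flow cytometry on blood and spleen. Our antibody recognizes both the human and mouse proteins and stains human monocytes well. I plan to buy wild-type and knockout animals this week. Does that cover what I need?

Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) too, and take your measurements in them. Cultured mouse macrophages have roughly fivefold less of the protein than human macrophages, so wild types may be indistinguishable from knockouts even with an excellent antibody. The transgene brings levels to about the human range. Stain knockouts in every run and subtract their median fluorescence from the transgenic median for each population. Evidence is limited, so test native detection in a few nontransgenic littermates, and label transgenic results as overexpression.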